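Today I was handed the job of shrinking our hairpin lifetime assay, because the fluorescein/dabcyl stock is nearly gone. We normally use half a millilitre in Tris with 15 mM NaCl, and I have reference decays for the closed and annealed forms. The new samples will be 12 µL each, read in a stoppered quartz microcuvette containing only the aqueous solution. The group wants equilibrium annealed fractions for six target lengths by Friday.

Does the smaller volume call for a different buffer? It would if I were saving material by making droplets in perfluorodecalin/perfluorooctanol. There, low salt can alter a hairpin's decay, apparently through the interface, and I would begin at 150 mM NaCl. But my samples sit in quartz and touch no oil. This is still a cuvette measurement, so I will stay at 15 mM NaCl, which also keeps the equilibria comparable with our earlier work.

I need to centre the beam in the small window, avoid bubbles, and record a buffer blank and a fresh instrument response. I will let each mixture equilibrate at our usual temperature before reading it. Target length could affect the product's decay, so I will check each fully annealed form.

Then I will fit F = (1−α)F_closed + αF_annealed, convolved with the response, keeping each reference fixed and its amplitudes summing to one. Provided the residuals are flat, α is the fraction I will report for each target.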